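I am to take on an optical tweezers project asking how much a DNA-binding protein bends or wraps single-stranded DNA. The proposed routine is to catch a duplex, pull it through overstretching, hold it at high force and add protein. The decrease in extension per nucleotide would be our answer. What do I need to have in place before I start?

First, I need a tether that really has one strand. Melting by force breaks the base pairs but leaves the complement attached, and that can dominate the signal. With APOBEC3G at 80 pN in 50 mM NaCl, melted duplex shortens about ten times as much as true single-stranded DNA. The likely reason is that the protein makes the slack strand carry some of the load. Whether my protein does anything similar is unsettled, but I cannot assume that it doesn't.

So I will begin by holding each duplex at 50 pN while the exonuclease activity of T7 DNA polymerase removes the complement. After washing into measurement buffer, I will go to the planned force, record the bare length and add near-saturating protein. The bare length minus the final length, divided by the number of nucleotides, is my amplitude.

As a check on the substrate, I will confirm that each bare tether follows the single-strand force-extension curve. Only amplitudes from those tethers will go into my estimate of bending or wrapping.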